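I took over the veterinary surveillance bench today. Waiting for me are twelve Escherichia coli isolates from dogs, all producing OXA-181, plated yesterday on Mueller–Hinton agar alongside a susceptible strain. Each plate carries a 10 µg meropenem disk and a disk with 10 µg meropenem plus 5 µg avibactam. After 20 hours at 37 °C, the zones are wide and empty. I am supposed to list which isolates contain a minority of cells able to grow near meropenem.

I am tempted to write "none", but OXA-181 is an OXA-48-like enzyme, and survivors in such isolates may not become visible until the second day. Today's entries have to be "undetermined".

I will take the diameters now for susceptibility categories, photograph everything and put all the plates back until hour 40. Tomorrow I will search each zone against its photograph. Discrete colonies that identify as E. coli make an isolate positive, and I will note when they appeared. Only a zone that is still empty counts as screen-negative.

Could the meropenem simply wear out? That is why the susceptible strain goes back too. If its zone stays empty, decay alone is an unlikely explanation, and otherwise I repeat the run. Colonies around meropenem with none around the combination would also point toward enzyme-dependent growth.

I cannot predict how many calls will change, because the evidence is sparse. Very rare cells could still escape me, and positives will need prompt minimum inhibitory concentration comparisons with their parents, plus population analysis profiling.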